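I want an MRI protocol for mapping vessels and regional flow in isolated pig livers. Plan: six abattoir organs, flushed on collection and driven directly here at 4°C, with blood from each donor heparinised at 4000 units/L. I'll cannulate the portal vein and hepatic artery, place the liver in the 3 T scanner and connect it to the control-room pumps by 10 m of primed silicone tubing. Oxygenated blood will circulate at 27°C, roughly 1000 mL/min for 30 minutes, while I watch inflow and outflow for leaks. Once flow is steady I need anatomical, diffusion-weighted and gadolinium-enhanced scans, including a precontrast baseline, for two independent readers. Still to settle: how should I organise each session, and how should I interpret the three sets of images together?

The scans should show each liver's vessels and the regions they supply. Prime without bubbles, start flow gently, and log temperature and both inflow pressures, sending roughly three quarters of the flow through the portal vein. Once steady, acquire anatomical images, diffusion and the precontrast T1 baseline. Run the dynamic gadolinium series last, because contrast recirculates.

Readers should independently trace vessels on anatomy, judge regional delivery from enhancement, and compare diffusion in matching regions. Poor enhancement with reduced apparent diffusion suggests an underperfused territory. Compare within each liver, since water diffuses roughly 20% more slowly at 27°C than at body temperature.

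Could reperfusing a chilled liver create those defects itself? It would need to cause enough swelling to obstruct flow during scanning, which is mainly a risk after prolonged ischaemia. These organs are flushed, briefly stored and perfused for only 30 minutes at a temperature that reduces oxygen demand. Some cellular injury is likely, but too little to redraw vascular territories, so the images can be read as maps of vessels and flow under your pump conditions.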